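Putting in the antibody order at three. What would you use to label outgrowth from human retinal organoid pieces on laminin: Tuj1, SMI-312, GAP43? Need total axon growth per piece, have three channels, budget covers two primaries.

Order rabbit anti-βIII-tubulin and mouse SMI-312, and use DAPI in the third channel. Check the host, because the TUJ1 clone itself is mouse.

1. Measure total growth with βIII-tubulin, starting at 1:1,000. It catches fine, young fibers, though it also labels dendrites.
2. Use SMI-312 at about 1:500 to confirm that they're axons. It can miss immature ones and distal tips, so it would underestimate growth alone.
3. Use DAPI to mask the piece and exclude migrated cell bodies.

Choose rabbit GAP43 with mouse TUJ1 instead if your cultures are only a few days old or growth cones matter most.

Put tubulin in 488 and SMI-312 in 647 with cross-adsorbed secondaries, and report skeletonized length per piece. Fix by gently adding warm 8% PFA to an equal volume of medium, since these axons lift easily.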